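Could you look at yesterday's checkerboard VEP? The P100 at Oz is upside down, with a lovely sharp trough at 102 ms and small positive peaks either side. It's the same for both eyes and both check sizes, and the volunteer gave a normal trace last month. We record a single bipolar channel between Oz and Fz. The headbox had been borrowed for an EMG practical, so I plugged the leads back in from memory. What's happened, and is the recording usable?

You almost certainly swapped the Oz and Fz leads, and the recording should be usable. Recording Fz minus Oz turns the usual N75, P100 and N135 into exactly what you describe, with timing and size unchanged. The same inversion in every condition, with a normal trace last month, gives no reason to suspect the volunteer.

To confirm it:

- If the leads are still connected, check them against the manual. For a positive P100, Oz belongs in the non-inverting input and Fz in the inverting input, although labels vary between systems.
- If the wiring is right, check whether the EMG practical left the display set to negative up, or the channel inverted. Read the cursor value at 102 ms and open last month's file with the same settings. If that is upside down too, only the display needs changing.

For swapped leads, multiply a copy of the data by −1, keep the original and log the correction. Then measure as usual, with P100 latency at 102 ms and amplitude from N75 to P100. It should overlay last month's trace closely.

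Also check that the filters were still at your VEP settings, typically 1 to 100 Hz. An EMG high-pass of 10 or 20 Hz would distort amplitude and latency, which would justify repeating the session. Once everything is right, tape a photo of the wiring to the headbox.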